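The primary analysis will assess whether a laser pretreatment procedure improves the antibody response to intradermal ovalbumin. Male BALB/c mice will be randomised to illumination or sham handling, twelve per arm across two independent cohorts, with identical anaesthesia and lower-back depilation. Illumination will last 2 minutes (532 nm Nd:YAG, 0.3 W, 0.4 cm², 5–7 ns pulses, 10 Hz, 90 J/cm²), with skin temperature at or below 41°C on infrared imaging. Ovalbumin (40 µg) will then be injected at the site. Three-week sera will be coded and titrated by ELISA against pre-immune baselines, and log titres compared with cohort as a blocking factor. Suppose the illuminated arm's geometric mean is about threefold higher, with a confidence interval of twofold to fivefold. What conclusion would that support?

The comparison estimates the effect of the whole illumination procedure against sham handling. Randomisation, matched anaesthesia and depilation, and coded sera leave illumination as the systematic difference between arms. The dose is also internally consistent, since 0.3 W for 120 seconds over 0.4 cm² gives 90 J/cm².

The main interpretive concern is that the laser warms the skin, and warming alone might alter blood flow, lymphatic drainage or dendritic cell behaviour. Two minutes at or below 41°C is a mild exposure to account for a threefold rise, although infrared imaging would miss brief, microscopic temperature peaks around absorbers such as haemoglobin. Yet even if heat explained the entire effect, it would be the means by which the procedure works, and the procedure would still have improved the response. A temperature-matched control would be needed only for a claim that the effect is nonthermal or that a laser outperforms simple warming.

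A second possibility is that illumination raises nonspecific antibody binding, which pre-immune sera would not capture. To explain the result, a single treatment of a small skin patch would have to produce background rivalling the response to 40 µg of ovalbumin three weeks later. That is unlikely in titrated sera from immunised mice.

The result would support the conclusion that this laser pretreatment increases the three-week anti-ovalbumin antibody titre in male BALB/c mice by about threefold relative to sham, with the data compatible with a twofold to fivefold increase. That answers the primary question as posed. The mechanism, the durability of the response and its extension to other antigens remain separate questions.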